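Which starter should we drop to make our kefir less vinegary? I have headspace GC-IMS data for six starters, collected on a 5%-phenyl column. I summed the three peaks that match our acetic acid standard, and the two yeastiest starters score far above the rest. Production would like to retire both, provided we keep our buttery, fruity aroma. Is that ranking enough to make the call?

Not yet, because you might retire your best aroma producers. Buttery diacetyl and fruity ethyl acetate can masquerade as those peaks, while acetic acid can stay invisible around 700 mg/L. Experience varies between labs, so inject each of the three yourself.

Then measure a similar, low-yeast kefir independently assayed at equal or higher acid than your top scorers. If it lacks the peaks, rank your starters by an enzymatic acid assay instead. To score diacetyl where it overlaps the acid, try a polar column or, hardware allowing, a drift temperature around 120 °C.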